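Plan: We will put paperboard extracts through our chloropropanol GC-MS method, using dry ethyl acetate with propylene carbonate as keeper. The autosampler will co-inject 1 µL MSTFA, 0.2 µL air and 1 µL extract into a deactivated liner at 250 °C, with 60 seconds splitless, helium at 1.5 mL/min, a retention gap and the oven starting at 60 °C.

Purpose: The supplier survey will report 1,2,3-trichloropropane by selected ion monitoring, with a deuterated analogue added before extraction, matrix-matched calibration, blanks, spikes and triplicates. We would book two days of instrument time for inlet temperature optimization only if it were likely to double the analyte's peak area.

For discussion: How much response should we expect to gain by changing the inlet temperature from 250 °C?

The compound we are reporting, 1,2,3-trichloropropane, has no hydroxyl group, so MSTFA has nothing on it to silylate. Inlet temperature can matter a great deal for the chloropropanols because the liner is their reaction vessel, and heat affects how much derivative forms, although results on this differ between labs. That reasoning comes with the method we are borrowing, but it does not apply to this analyte. For us, the inlet only has to evaporate it and pass it to the column.

Doubling the area would therefore require that we currently lose at least half of it in a way that temperature can fix. Incomplete evaporation is very unlikely, since it boils at about 157 °C, more than 90 degrees below our setting. Propylene carbonate boils near 242 °C, but it should evaporate readily in flowing helium and is unlikely to hold back a much more volatile compound. Thermal loss of hydrogen chloride is possible on hot, active surfaces, but a short stay in a deactivated liner at 250 °C should cause little of it, so cooling offers little to recover.

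Backflash is worth a quick estimate because we inject two microlitres of liquid. Together, the ethyl acetate and MSTFA should make roughly 0.4 mL of vapour at ordinary head pressure, which fits a standard 4 mm liner. Sixty seconds at 1.5 mL/min then sweeps that vapour volume several times over, so most of the analyte should already reach the column. The 60 °C start and retention gap should help focus it, and any remaining broadening would mainly affect peak height rather than area.

We could lose some analyte during extraction or concentration, but no inlet setting would bring that back. The deuterated analogue added beforehand should correct for those losses, while the matrix-matched calibration and spikes cover effects from the paperboard.

We should expect essentially no gain, perhaps a change of up to 10% in either direction across sensible temperatures, which may be hard to distinguish from injection scatter. That figure is an estimate, but we can be very confident that a doubling is unlikely. We should keep the inlet at 250 °C, leave the two days unbooked and go ahead with the survey.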